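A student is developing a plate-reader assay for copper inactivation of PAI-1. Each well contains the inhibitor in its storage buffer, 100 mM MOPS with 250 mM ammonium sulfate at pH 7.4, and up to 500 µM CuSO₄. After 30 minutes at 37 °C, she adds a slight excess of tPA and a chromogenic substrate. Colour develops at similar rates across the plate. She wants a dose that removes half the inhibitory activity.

**Should she simply add more copper?** No, she should check the salt first. The ammonium sulfate that preserves PAI-1 also suppresses copper inactivation, whichever instrument reads the result.

**How much does that matter?** Halving activity in 30 minutes takes over 1000 µM copper at 250 mM salt, but roughly 150 µM at 100 mM.

**What should she change?** She should keep the stock cold in high salt, dilute to 100 mM ammonium sulfate just before exposure, and titrate again. Matched copper-free wells and checks for copper interference will show whether sensitivity has returned.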